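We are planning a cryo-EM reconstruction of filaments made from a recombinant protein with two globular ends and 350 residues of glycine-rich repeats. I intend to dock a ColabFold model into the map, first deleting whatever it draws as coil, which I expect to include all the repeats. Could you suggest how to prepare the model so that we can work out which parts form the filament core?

Keep the repeats, and count the sequences aligned at each position before deleting anything. In silkworm fibroin, ColabFold's MMseqs2 search barely covers the first repeat domain, giving coil, while Jackhmmer's much deeper alignment gives a consistent, low-confidence fold. Your protein could behave similarly, and trimming might remove the core.

If coverage is poor, rerun one unmasked fragment with Jackhmmer, keeping prediction settings identical, and compare depth and pLDDT per residue. More coverage does not establish accuracy, so test any recurring fold against your map's dimensions and density before assigning it to the core.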